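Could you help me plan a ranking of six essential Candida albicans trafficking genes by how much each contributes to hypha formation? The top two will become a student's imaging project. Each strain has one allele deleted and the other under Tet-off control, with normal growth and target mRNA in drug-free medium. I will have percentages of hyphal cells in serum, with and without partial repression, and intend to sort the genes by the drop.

Anchor the ranking to the wild-type parent. A lone regulated allele can be inadequate before any drug is added, and a strain that starts low has little left to lose. Sorting by the drop could put your best candidate last.

Untreated Tet-off ARF2 cells form hyphae at roughly a third of the normal frequency despite normal mRNA and growth. The evidence is limited to that gene, so check each of your six.

1. Make an add-back of each strain by integrating its gene with 1 kb of native sequence on either side.
2. Find doxycycline doses that lower each transcript while largely sparing growth.
3. Score parent, conditional strains and add-backs together, with and without drug.
4. Examine the untreated scores first. Where a strain matches the parent, your drop is a fair measure. Where it falls short and the add-back rescues, credit that shortfall to the gene too. Where rescue fails, check the strain and constructs before ranking it.

Tabulate untreated and repressed values against wild type, and choose the student's genes by the total deficit, including any rescued baseline defect.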